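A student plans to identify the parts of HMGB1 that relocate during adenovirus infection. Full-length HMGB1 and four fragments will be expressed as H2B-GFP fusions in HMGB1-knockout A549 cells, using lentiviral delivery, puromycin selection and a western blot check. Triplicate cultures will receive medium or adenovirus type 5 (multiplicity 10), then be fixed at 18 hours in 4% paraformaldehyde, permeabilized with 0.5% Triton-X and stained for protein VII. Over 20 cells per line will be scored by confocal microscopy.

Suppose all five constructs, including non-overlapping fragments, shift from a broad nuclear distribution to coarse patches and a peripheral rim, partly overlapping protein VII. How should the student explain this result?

When non-overlapping fragments behave identically, I would look first at what they share, which here is both GFP and H2B. GFP could conceivably be trapped or excluded in an infected nucleus, but it has little affinity for chromatin and is unlikely by itself to drive every construct into patches and a rim.

H2B is a much stronger influence. It is a core histone that assembles into nucleosomes and exchanges slowly, whereas HMGB1 normally binds and leaves chromatin within seconds. Each fragment is therefore anchored to host chromatin and will go wherever that goes. By 18 hours, adenovirus replication compartments are expanding and host chromatin is being compacted and pushed towards the nuclear periphery. That is sufficient to produce the whole pattern without any contribution from HMGB1. A western blot showing intact fusions would not address this.

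The overlap with protein VII could also mislead. VII associates with host chromatin, so partial overlap with a histone is expected at confocal resolution, whether or not the attached fragment binds VII. A tethered fragment might recruit extra VII, but that would need to appear as enrichment above an H2B-only baseline.

The student should explain the result as infection-induced reorganisation of host chromatin, reported by the H2B anchor. It neither shows that every HMGB1 region relocates independently nor identifies the responsible domain. I would run H2B-GFP alone in the same knockout cells, with and without infection and with a DNA stain, and expect the same patches and rim following the DNA. To map relocation, the student should express full-length HMGB1 and the fragments without H2B, using GFP or a small epitope tag, a nuclear localisation signal where needed, and a matching tag-only control. Photobleaching recovery or salt extraction could then show which fragments become more tightly retained during infection.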